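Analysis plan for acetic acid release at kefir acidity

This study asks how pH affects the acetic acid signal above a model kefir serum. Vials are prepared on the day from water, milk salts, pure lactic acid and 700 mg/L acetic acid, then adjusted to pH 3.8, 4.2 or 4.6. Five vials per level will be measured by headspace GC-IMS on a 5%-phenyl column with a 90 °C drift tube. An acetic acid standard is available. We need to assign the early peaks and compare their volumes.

We will assign the peaks by matching retention and drift times to the acetic acid standard, run in the same session under identical conditions. That ordinary comparison is sufficient for these samples.

Matching can mislead in real yeast-containing dairy ferments on this column type. There, around 700 mg/L of acid may go undetected while ethyl acetate and diacetyl resemble three of its peaks. The overlap is not found consistently across laboratories, so anyone measuring ferments should check all three standards and a comparable low-yeast product with no less acid. If diacetyl interferes, a drift tube near 120 °C or a polar column may help.

Our vials, however, are freshly mixed from known ingredients. Nothing has fermented, and they contain no ethyl acetate, diacetyl or ethanol. We will therefore keep the existing column and temperature and proceed as follows.

1. We will run a dilution series of the standard to locate the monomer and any cluster peaks and to establish the usable response range. Integration windows will be fixed from these runs.

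2. We will measure serum prepared without acetic acid at each pH to define the background. Water blanks between samples will reveal carryover.

3. We will verify each vial's pH and keep fill volume, incubation time and incubation temperature constant, since these affect the headspace. Run order will be randomized, with a repeated standard to track instrument stability.

4. We will label matching peaks above background as acetic acid and integrate each ion species separately. Vials without a measurable peak will be reported as below detection.

5. We will plot peak volume against pH and report means with confidence intervals where the signal is measurable. Lower pH leaves more acid in its volatile, undissociated form, so we expect a larger signal there.

Differences within the usable response range will be interpreted as differences in acetic acid release.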